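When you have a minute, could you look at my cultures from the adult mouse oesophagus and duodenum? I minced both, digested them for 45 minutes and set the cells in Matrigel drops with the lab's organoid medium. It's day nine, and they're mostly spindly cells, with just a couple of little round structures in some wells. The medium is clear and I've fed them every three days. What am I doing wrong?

Most likely the isolation is the problem. The spindly cells are almost certainly fibroblasts, and mincing the whole wall gives you plenty of them, while 45 minutes of digestion can damage duodenal crypts and still leave oesophageal basal cells trapped. Your feeding schedule is fine. Next time, separate the epithelium first, using a different method for each tissue.

For duodenum, skip the enzymes. Open it, wash in cold PBS, scrape off the villi with a coverslip and cut into 3 mm pieces. Rock in 2 to 5 mM EDTA in calcium-free PBS for 30 minutes on ice, then shake in fresh PBS, collecting four fractions. Strain at 70 µm, choose those richest in crypts under the microscope, and plate about 200 crypts per 25 µl drop. They should seal overnight and bud by day four or five.

For oesophagus, pull off the muscle, open the inner tube and incubate in about 1 to 2 U/ml dispase for 15 to 30 minutes at 37°C. Peel off the epithelium, trypsinise that sheet for about 10 minutes with pipetting, quench, strain at 40 µm and plate around 5,000 cells per drop. Expect solid balls within a week or so. Give both tissues 10 µM Y-27632 for the first two or three days.

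The second suspect is the medium, so check what it was designed for. Duodenum needs EGF, Noggin and active R-spondin, typically 50, 100 and 500 ng/ml. Oesophagus generally grows with these too, and serum will favour fibroblasts. Run an established intestinal line alongside: if it struggles, or good crypts seal and then die, replace the R-spondin first. Keep the Matrigel at 70% or more, too, since cells that sink onto the plastic spread out.

Your round structures may be real organoids. Pick them into fresh Matrigel with Y-27632, leaving the fibroblasts behind. If they haven't grown in five days, let them go, but I'd start the new prep now anyway.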